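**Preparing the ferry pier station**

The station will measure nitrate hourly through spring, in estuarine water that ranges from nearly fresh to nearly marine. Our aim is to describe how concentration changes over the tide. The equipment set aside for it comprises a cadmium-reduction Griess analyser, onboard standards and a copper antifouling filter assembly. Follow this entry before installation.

A hurried installation risks a convincing tidal curve with a fifth to most of the nitrate missing. Copper filter assemblies cause that loss in the one estuarine system where the field bias is established.

1. Replace the assembly with a 0.45 µm polyethersulfone syringe filter. This matters most because it removes the source of the bias.
2. Choose a plastic holder and guard, since nearby copper has not been shown to be harmless.
3. Try changing filters at every visit, because the intake now lacks antifouling protection.
4. Never approve copper using standards. Onboard ones bypass it, and clean ones can pass through unaffected.
5. Test any indispensable copper part with fresh pier water from both high and low tide, because bias tends to grow with salinity. Run each sample through plastic, copper and plastic, in triplicate, with deployment standing times.
6. Service the analyser unless the first plastic result matches an independent copper-free analysis, since that result is your baseline.
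7. Remove copper that reads low beyond replicate scatter, then recheck recovery. If all agree, accept it provisionally. Because water changes, continue independent analyses of samples collected away from the intake.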